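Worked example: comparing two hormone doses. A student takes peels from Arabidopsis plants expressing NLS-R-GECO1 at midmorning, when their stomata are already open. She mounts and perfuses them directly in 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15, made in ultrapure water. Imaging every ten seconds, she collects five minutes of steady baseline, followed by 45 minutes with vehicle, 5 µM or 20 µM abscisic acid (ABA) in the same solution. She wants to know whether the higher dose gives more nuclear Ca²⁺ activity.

The perfusion solution contains no added calcium. This matters because guard cell nuclei can fluctuate without any hormone when they are recorded in an opening buffer containing CaCl₂, even at 20 µM and alongside 50 mM KCl. Such activity adds to peak counts and raises the fluorescence used for normalization. These peels never met that buffer, and the switch to ABA introduced no calcium. The student can therefore analyze her recordings as they stand.

For each nucleus, she averages the 30 baseline frames to obtain F₀ and converts the trace to y = (F − F₀)/F₀. She scores a peak wherever y rises and falls by at least 0.5, having checked that this exceeds her noise. Since ABA responses are irregular, she also calculates the area under each trace by summing (y₁ + y₂)(t₂ − t₁)/2 across successive frames.

She then compares the doses with each other and with vehicle, using plants as replicates. A consistent excess at 20 µM can be read in the ordinary way, as a stronger response to the hormone.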